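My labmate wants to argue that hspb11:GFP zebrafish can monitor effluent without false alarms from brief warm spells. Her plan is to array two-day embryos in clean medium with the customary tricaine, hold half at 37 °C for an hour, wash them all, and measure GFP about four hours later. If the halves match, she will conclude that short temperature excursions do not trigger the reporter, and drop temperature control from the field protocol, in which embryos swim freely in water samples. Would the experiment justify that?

It would not. The halves will match, but only because routine tricaine during the heating hour blocks this reporter's induction. In unanesthetized embryos, the same hour at 37 °C clearly raises fluorescence 4–5 hours later. Her field embryos will be unanesthetized, so a warm spell like that could light them up and be reported as pollution.

Mild heat probably acts through increased muscle activity, but even an indirect effect of temperature would cause a false alarm.

She should run the test in the state in which the embryos will be used. That means heating one half in tricaine-free medium, keeping the other half at rearing temperature, and anesthetizing both identically just before imaging. She should expect clear induction.

Tricaine must also stay out of the sample exposures, since 643 μM present throughout blocks induction by chemicals that make muscle hyperactive.

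She should keep temperature control in the field protocol, run clean-water controls beside the samples, and use heat-shocked, unanesthetized embryos as her positive control.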